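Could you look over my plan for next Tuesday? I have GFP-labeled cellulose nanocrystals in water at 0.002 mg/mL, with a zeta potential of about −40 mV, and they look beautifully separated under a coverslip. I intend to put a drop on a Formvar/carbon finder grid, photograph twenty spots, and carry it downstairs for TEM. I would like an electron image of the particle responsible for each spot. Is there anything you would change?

Nanocrystals that repel one another in water can still slide and clump as that water evaporates. Your twenty positions could therefore be meaningless by the time you get downstairs. Photographing an already dry grid loses much of the GFP emission, and no image alignment repairs particles moving separately.

The change I would make is to deposit them in 1% gelatin. It restrains them through both sessions, keeps them bright, and does not mask them in TEM.

Add your suspension to the same mass of 2% gelatin and keep it at 45 °C for 15 minutes. When it has returned to room temperature, put 5 µL on the grid, allow 2 minutes, and blot. Take your fluorescence pictures without delay, choosing spots in the openings and noting landmarks. Let the grid dry and load it with no washing or staining.

The method has had little validation, so trust a pair only if the surrounding spots match too. Run gelatin alone as a control, and measure sizes on a separate negatively stained grid without gelatin.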